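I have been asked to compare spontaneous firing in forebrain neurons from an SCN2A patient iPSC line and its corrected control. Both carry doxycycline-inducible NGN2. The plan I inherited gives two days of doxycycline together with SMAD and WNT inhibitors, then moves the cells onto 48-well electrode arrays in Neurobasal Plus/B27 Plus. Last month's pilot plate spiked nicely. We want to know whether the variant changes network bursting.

A quick repeat of the pilot could report a forebrain phenotype from neurons that have drifted posterior. Newly induced cells still read regional cues, and immediate Plus raises HOXA1 and lowers TBR1 even after good patterning. They fire anyway, so the spikes prove little. Above all, I must keep Plus away for the first week. I also need to pattern before induction, since those inhibitors add little FOXG1 when given alongside doxycycline.

I will give six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, in E6 for one day and then N2B27. After confirming PAX6 and FOXG1 with little SOX10, I will wash and give 2 µg/mL doxycycline for two days.

Replating is day 0. I will spot 30,000 cells with dilute Matrigel onto PEI-coated electrodes, in standard Neurobasal with B27 without vitamin A. That medium also gets our maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097. On day 2, I will replace 70% with the same mixture. On day 5, I will apply 1 µg/mL mitomycin C for an hour, then change fully to retinoid-free medium with 100 nM RO4929097. Only on day 7 will I switch to Plus, which by then supports firing with little effect on identity. Half changes follow every four to five days.

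On day 14, I want roughly 80% of cells staining for FOXG1 and for TBR1, with low HOXA1 and PRPH. The evidence covers few lines, so I will check both of ours in sister wells given immediate, delayed or no Plus. Even a pass supports calling them telencephalic more firmly than cortical.

Without astrocytes, spikes should begin around day 17. I will book recordings through week seven, because week five may be too early to compare bursting.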